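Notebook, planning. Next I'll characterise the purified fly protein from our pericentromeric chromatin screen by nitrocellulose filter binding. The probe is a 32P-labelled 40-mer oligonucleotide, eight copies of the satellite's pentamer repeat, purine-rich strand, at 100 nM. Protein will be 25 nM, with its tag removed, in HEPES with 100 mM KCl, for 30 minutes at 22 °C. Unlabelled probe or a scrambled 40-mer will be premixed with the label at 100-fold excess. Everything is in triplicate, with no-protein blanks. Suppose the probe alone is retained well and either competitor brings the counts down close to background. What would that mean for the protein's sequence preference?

The tempting reading is that the protein binds DNA without caring about sequence. Before writing that, I need to consider what each competitor actually offers it.

Could the retained counts be an artefact? Purine-rich strands can self-associate and stick to filters, but the no-protein blanks would show that, and the tag is gone, so it cannot be doing the binding. Order of addition is no worry either, since premixing lets label and competitor meet the protein together.

The dose limits what I can see. With 10 µM competitor against 100 nM probe, and assuming the probe nearly saturates the protein, a tenfold weaker competitor would still leave only about 9% of the signal. A hundredfold weaker one would leave about half. Counts near background therefore argue against a very large preference over this scramble, while allowing a moderate one.

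The deeper trouble is the scramble itself. Shuffling makes a good negative control when a sequence has four bases and one distinctive site to destroy. If my repeat is AAGAG, the obvious purine-rich fly satellite, the probe contains just 24 As and 16 Gs, and every shuffle is still an unbroken purine strand. A typical one would contain five or six AAGs, three or four GAGs and about one intact AAGAG, against eight of each in the probe. A protein strictly reading a short motif would find plenty of sites, as would one that simply likes purines. A pentamer with one pyrimidine would ease this only partly.

I would read the result as competable binding to this single strand, with sequence preference unresolved. I'm quite sure it could not establish nonspecific binding, though that remains possible. I'll add a mixed-base 40-mer chosen to lack purine runs and repeat fragments, and titrate all three competitors from equimolar to 100-fold. If the scramble tracks the repeat while the mixed sequence lags, that will point to a preference for purines or a short shared motif.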